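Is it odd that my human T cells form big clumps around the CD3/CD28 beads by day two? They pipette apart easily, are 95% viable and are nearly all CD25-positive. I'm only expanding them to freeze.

No, that's just what well-activated T cells look like on day two. They bind the beads and become stickier toward each other, largely through LFA-1 and ICAM-1. With clumps that disperse easily, 95% viability and nearly uniform CD25, you can carry on as planned.

From about day three, count every day or two and add medium to keep them around 0.5 to 1 million cells per mL, with fresh IL-2 at your usual concentration (30 to 100 IU/mL is common). Resuspend gently before counting so that the clumps don't skew the numbers, but otherwise leave them alone. They will loosen as activation subsides.

Freeze while the cells are still growing well, typically around days 9 to 12. If the beads are magnetic, pipette thoroughly before removing them, since cells still attached will be lost on the magnet. Use about 10 million cells per mL in cold 90% FBS with 10% DMSO, cool at roughly 1 °C per minute to minus 80 °C, and transfer to liquid nitrogen the next day.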